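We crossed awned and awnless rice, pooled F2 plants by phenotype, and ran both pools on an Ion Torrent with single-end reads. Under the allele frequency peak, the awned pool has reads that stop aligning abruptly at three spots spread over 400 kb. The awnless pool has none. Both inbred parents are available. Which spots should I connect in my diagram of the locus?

Connect none yet. Awned plants may carry DNA your reference omits, whose reads stick to short repeats at unaltered spots. That produces exact, pool-specific clipping on your instrument too.

Use the parents, because pooled PCR favours shorter alleles. Amplify across all three spots from clean flanks, allowing for many extra kilobases, and read the products with nanopore sequencing. Put whatever new allele you recover into the reference at the position its flanks specify, then realign both pools. Draw it once all three piles clear. Otherwise, suspect your assembly or an additional variant.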